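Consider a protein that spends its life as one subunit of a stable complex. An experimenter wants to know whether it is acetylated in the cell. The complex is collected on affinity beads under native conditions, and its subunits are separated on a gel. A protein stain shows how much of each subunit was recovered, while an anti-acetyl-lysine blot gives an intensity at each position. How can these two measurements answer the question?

Blot signal arises roughly as S = k × N × a, where k is antibody response, N is target recovered, and a is native acetylation per molecule. Tagging the target adds an unknown factor t, which can approach zero despite normal assembly. Dividing by recovery leaves S/N = k × a × t, so normalization cannot distinguish absent acetylation from suppressed acetylation.

Therefore, tag a stable partner instead and measure S/N at the untagged target's band, assuming the partner's tag is harmless. Suppression is supported by only one protein, so estimate your own t by dividing tagged S/N by untagged S/N.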